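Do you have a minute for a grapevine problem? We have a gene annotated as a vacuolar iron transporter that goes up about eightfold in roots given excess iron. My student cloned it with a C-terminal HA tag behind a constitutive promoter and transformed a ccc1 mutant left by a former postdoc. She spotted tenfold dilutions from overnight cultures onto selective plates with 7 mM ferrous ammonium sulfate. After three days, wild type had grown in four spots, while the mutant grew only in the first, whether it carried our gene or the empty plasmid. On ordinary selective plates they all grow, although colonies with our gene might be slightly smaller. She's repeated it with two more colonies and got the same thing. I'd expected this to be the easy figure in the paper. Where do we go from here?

I'd first repeat the assay at lower iron with a known transporter alongside. At 7 mM you could easily miss a partial rescue, and without a positive control you can't yet interpret the negative. Put AtVIT1 or yeast CCC1 in the same vector and try 0, 2, 3, 4 and 5 mM, adding fresh iron to cooled agar. Use log phase cultures matched to an OD600 of 0.5, spot fivefold dilutions, and photograph from days three to six.

Before she starts, look up the inherited mutant's background. Some plant VIT-like proteins rescue ccc1 in DY150 (a W303 derivative) but not in BY4741, the usual deletion collection strain. Yours may or may not behave that way, and rescue by AtVIT1 or CCC1 won't guarantee that weaker activity is detectable. If the strain is BY4741 or untraceable, request DY150 ccc1 and its parent and do the repeat in those before troubleshooting the construct.

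My next suspect is the HA tag, which could interfere with folding or transport. Have your student build an untagged version, checking the sequence against related proteins in case the gene model is wrong. Meanwhile, an anti-HA blot will show whether the current protein is made. Include the membrane fraction and warm samples at 37 °C, because boiling can aggregate transporters.

The smaller colonies hint that constitutive expression is a burden, which could mask a benefit. If that holds up without added iron, move to a weaker promoter or a galactose-inducible vector such as pYES2, and use fresh transformants. Making the untagged version in pYES2, with a matching positive control, tackles both problems in one cloning.

If the control rescues and yours still doesn't, look at a GFP fusion with FM4-64 marking the vacuolar membrane. Plant transporters sometimes stall in the yeast ER, in which case failure says little about their function. I'd then switch to localisation and iron measurements in N. benthamiana leaves or grapevine hairy roots, or to Arabidopsis vit1 complementation if you have the months.

Induction by iron fits a storage role but doesn't prove transport, so I'd give yeast two more well-controlled rounds before moving the figure into plants.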